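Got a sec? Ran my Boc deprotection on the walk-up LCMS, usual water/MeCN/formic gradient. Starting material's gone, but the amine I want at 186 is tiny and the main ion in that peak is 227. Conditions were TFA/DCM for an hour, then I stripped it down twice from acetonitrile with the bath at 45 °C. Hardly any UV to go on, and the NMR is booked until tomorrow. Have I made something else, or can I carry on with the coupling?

You've most likely got your amine. The 227 is 41 above 186, which fits the acetonitrile adduct of the protonated product. That forms in the source and can easily dominate for small amines, especially primary ones. Fast flow and high nebulizer gas can favor it if the probe is unheated, so a tiny 186 needn't mean little product.

The one real alternative is an acetamidine from the amine adding to acetonitrile during evaporation. That's unlikely at 45 °C with the amine tied up as its TFA salt, but it has the same formula as the adduct, so accurate mass won't separate them. These quick checks will:

1. Overlay the extracted ion traces for 186 and 227. Identical shape and retention support an adduct, while separate peaks mean two compounds. This tells you little if both are at the solvent front.

2. Rerun in methanol with a water/methanol gradient, if the walk-up offers one. An adduct should largely vanish in favor of 186, whereas an amidine stays at 227. This is the most decisive test.

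3. If you can't change solvent, try a higher cone or fragmentor voltage. Collapse to 186 with a modest increase supports an adduct. Some adducts resist declustering, though, so a surviving 227 doesn't prove you've made the amidine.

4. If the method is locked, treat a speck with acetic anhydride and excess DIPEA for ten minutes, then rerun. A later peak at 228 (or its adduct at 269), with the original gone, shows that you have reactive amine.

If the traces match and are clear of the solvent front, I'd carry on with the coupling, keeping a few milligrams for tomorrow's NMR. If the material is precious, couple a small portion first. Should 227 prove to be a real compound, repeat the deprotection with HCl in dioxane and avoid the acetonitrile strip.

Leftover TFA is the more likely nuisance, since it consumes base and can trifluoroacetylate your amine during coupling (look for 282). Weigh the residue, treat anything above the theoretical salt weight as TFA, and strip from toluene if there's a lot. Preactivate your acid separately, use 3 to 4 equivalents of DIPEA, and check that the mixture is basic on damp pH paper.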